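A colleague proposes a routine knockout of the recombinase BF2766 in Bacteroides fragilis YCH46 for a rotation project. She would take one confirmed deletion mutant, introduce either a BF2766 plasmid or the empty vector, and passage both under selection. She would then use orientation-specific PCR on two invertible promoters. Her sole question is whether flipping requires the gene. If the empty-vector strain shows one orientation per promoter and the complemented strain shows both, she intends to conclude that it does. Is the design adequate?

The design is sound. In YCH46, deleting BF2766 freezes both promoters and can give mutants that all share one ON/OFF combination. That matters when a project needs every combination, which calls for typing independent lineages and then seeking missing states by adding the gene back on a plasmid and losing it again. She asks only whether flipping requires the gene. Any frozen starting state answers that, because complementation shows the opposite orientations returning. She should proceed with her single mutant and its two plasmid derivatives as proposed.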